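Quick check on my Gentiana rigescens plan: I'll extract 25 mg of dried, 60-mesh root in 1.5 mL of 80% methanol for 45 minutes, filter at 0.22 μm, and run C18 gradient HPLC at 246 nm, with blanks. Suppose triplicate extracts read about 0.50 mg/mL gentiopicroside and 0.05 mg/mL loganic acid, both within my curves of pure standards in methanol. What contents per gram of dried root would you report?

Both compounds are polar glycosides that dissolve readily in 80% methanol, and the curves give their concentrations in the extract, so content is concentration times volume divided by root mass. Could extraction losses or other root constituents skew that? With fine powder, 60 mL of solvent per gram and 45 minutes, little should stay behind, and filters bind very little of such compounds from this solvent. UV detection has no ion suppression, and minor constituents should add little to peaks this strong after gradient separation. So 0.50 mg/mL × 1.5 mL ÷ 0.025 g gives 30 mg/g gentiopicroside (3.0%), and loganic acid is 3.0 mg/g (0.30%). I'd report those with the triplicate standard deviations.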